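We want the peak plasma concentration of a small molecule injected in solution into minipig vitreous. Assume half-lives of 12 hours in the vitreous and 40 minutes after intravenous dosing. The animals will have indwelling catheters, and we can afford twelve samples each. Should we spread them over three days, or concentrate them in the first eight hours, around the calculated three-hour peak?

Best answer: Stress from repeated needle sticks needn't decide this, since you have catheters.

Your calculation assumes that whatever disappears from one site immediately appears at the next. Put a slowly draining reservoir between them, and the downstream maximum comes much later, with no change in either half-life you quote.

If drug passes through such a stage as slowly as it leaves your pigs' vitreous, plasma will peak near 18 hours. Stopping at eight would miss it and understate exposure. This can happen after intravitreal injection, but minipig evidence is thin and results across labs are inconsistent, so treat it as a suspicion to test.

Spread the samples, keeping some early: 0.5, 1, 2, 3, 6, 12, 18, 24, 30, 36, 48 and 72 hours. Confirm the coverage by simulating both direct transfer and transit half-lives of 4, 12 and 36 hours. Don't borrow a rabbit transit rate, as there is no established scaling. Afterwards, hold the vitreal and intravenous parameters constant, fit the transit rate to your plasma data, and see which model captures the whole curve.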